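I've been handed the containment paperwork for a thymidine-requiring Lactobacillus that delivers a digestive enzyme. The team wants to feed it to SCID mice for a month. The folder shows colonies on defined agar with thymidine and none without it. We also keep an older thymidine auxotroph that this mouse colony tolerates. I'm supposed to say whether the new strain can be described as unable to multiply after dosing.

Those plates tell me about reversion, but a gut contains nucleosides from food and shed cells. An intact auxotroph might grow on them. What I need is the lowest concentration that supports each strain, since the older one's record means little if ours needs much less.

I'll wash both twice, then inoculate duplicate tubes of defined medium containing zero thymidine or a broad twofold series. I'll take starting and final viable counts in three independent runs, plot growth against concentration, and mark where it exceeds the zero control and levels off. If ours starts far below the reference, I'll assume it multiplies in mice and recommend the stricter strain.

I know of no validated cutoff, so I also need a pilot of at least four weeks at our dose, with SCID mice, wild-type controls, inflammatory markers and humane endpoints. After a single dose, log2(recovered/inoculated) gives net doublings, although shedding can hide growth. I'll sample late as well as early and replate isolates with and without thymidine.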